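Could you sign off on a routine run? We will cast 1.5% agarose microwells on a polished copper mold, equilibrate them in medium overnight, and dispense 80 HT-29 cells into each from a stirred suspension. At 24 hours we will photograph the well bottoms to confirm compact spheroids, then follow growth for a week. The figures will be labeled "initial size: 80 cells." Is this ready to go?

Your label uses the number sent in as the number that arrived, and your photographs show only the destination. Whenever material has to pass over a surface, pits and ledges can hold some back, however unsticky that surface is. Inspecting what got through won't reveal what stayed behind.

Here the surface is the agarose wall, which can be roughened as the copper comes out. Cells caught there will lie above your focal plane while the others form a convincing spheroid. You could therefore attribute a growth curve to 80 cells when it began with 50.

The evidence on size is thin, but demolded walls can retain roughly 10–50% of the cells, even with a polished mold, and most of those are still there three days later. Until you have seen clear walls, 80 is an upper bound.

Before running, count about ten test dispenses and set aside several wells from each casting batch for fluorescently labeled cells. At a defined starting time, image those wells through their whole depth. Cells delivered minus cells outside the aggregate gives your starting number, which you should check against nuclei in a few aggregates before much division. Then report seeded and measured numbers separately, with the standard deviation, number of wells and time.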